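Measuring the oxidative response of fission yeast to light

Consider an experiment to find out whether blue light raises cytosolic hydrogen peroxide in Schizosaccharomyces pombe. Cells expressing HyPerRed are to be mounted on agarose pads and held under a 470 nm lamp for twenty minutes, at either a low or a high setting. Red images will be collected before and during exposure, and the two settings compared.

The experiment needs a second strain, carrying the peroxide-insensitive variant C199S. In budding yeast under continuous blue light, HyPerRed fluorescence holds level for a couple of minutes and then declines although peroxide is increasing, probably because bleaching outweighs the sensor's brightening. Scaling to the first image therefore gives the wrong direction. Since the fading varies with intensity, it also confounds a comparison of lamp settings.

Image the C199S cells separately at both settings, using the sensor's acquisition parameters and schedule. In both strains, divide each cell's fluorescence by its value before exposure. Then calculate:

Ratio = normalized sensor value / mean normalized C199S value at the same time and intensity.

Provided the two probes dim by the same proportion, a ratio above 1 shows a relative increase in peroxide.

Fission yeast may behave differently from budding yeast, so inspect the C199S traces over the whole twenty minutes. Where their drift stays far smaller than the expected response, normalization to the starting value is sufficient. Otherwise, compare the two settings by their ratios.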